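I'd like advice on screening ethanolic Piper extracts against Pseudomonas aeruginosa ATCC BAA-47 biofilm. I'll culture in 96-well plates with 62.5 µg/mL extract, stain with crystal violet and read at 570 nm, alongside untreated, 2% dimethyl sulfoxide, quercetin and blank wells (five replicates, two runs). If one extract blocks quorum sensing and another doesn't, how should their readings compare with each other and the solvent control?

The solvent deserves attention first, because 2% dimethyl sulfoxide can itself dampen quorum-regulated behaviour in P. aeruginosa. It would have to suppress that system almost completely to hide an inhibitor, and partial suppression is more likely. The untreated wells will show any effect on biofilm. Extracts should be dried free of ethanol, which can stimulate biofilm, and tested at the same solvent concentration as the control.

Extract could also deposit on the polystyrene and retain crystal violet. However, 62.5 µg/mL supplies only roughly 10 µg per well, and washing should leave little compared with this strain's substantial biofilm. Cell-free wells containing extract would confirm that.

Finally, Piper constituents could reduce growth or attachment independently of signalling. Marked growth inhibition is unlikely at this dose in such a tolerant organism, and reading turbidity before staining would reveal it.

After blank subtraction, the quorum-blocking extract should read lower than both the solvent control and the other extract, which should sit near the solvent control if otherwise inactive. Quercetin should also read lower. Expect a partial reduction, since attachment doesn't require quorum sensing. A low reading with normal growth identifies an antibiofilm hit, whose mechanism then needs a las or rhl reporter assay.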